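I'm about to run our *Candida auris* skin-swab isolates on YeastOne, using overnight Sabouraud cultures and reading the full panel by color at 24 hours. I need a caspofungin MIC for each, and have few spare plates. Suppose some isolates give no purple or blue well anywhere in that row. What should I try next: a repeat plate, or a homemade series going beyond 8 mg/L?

Best answer: Both options assume that a missing color change means unchecked growth, yet the indicator responds to metabolism. Whenever you infer multiplication from activity, cells that are held back but still alive can give a positive signal. Repeating the measurement, or adding more inhibitor, leaves that ambiguity in place.

With *C. auris*, caspofungin can suppress a wild-type isolate while the remaining cells still turn the whole row pink. This is probably the same effect that produces paradoxical pink wells at high concentrations. *FKS1* mutants give pink rows too, so you could spend your spare plates and still label a susceptible isolate resistant.

Get the answer from the plate you already have, at the same 24-hour reading. Put it over a magnifying mirror, disregard the color, and compare the growth at the bottom of each caspofungin well with the drug-free control. The MIC is the lowest concentration at which growth falls by about half. Call it off-scale only if that never happens. Mark these values as read by growth, an off-label method that you should validate locally.

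Then check micafungin and anidulafungin by color, because reading those by growth misses more resistance. If either exceeds 0.25 mg/L, suspect an *FKS1* mutation and arrange sequencing.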